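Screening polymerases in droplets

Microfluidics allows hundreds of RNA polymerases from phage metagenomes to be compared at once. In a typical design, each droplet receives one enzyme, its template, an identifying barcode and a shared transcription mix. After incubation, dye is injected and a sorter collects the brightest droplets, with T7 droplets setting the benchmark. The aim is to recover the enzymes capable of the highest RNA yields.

The shared mix determines which enzymes survive sorting. A polymerase with a steep optimum near pH 6.5 may appear two to six times less productive in conventional T7 buffer, and may recover little at 7.0. Therefore, run the first sort with two emulsions, one in MES at pH 6.5 and one in HEPES at 7.5. Inject enough neutral buffer with the dye to equalize reading conditions. Compare both against T7's better background-corrected signal, and retain hits from either. Few such enzymes are documented, so verify each preference in tubes.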